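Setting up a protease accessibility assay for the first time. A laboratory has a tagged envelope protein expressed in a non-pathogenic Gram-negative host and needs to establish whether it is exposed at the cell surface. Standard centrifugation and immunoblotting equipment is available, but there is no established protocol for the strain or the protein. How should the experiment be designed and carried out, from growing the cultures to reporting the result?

Compare proteinase K digestion of intact and lysed cells, using a soluble periplasmic protein to check envelope integrity. Expression can make cells leaky, and membrane-anchored OmpA may miss this.

- Grow expressing and empty-vector cultures to OD600 0.5 and induce gently for 2 to 3 hours. Wash and resuspend at OD600 2 in PBS with 5 mM MgCl2.
- Treat intact and Triton-treated, sonicated aliquots with 0, 20 and 200 µg/mL enzyme for 30 minutes at 37 °C.
- Stop with 2 mM PMSF for 10 minutes on ice, then boil immediately in sample buffer.
- Blot equal cell equivalents for the tag and a marker such as SurA or DsbA in the same samples.

Exposure is supported if intact cells lose clearly more tag than marker, while lysates lose both. Similar losses leave it unproven. Confirm by staining unpermeabilised cells. Report percentage loss of both across three independent cultures, with blots. A protected tag may simply face inward, so check negatives with an antibody against the protein.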